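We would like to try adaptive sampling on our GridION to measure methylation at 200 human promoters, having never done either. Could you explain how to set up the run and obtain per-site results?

1. Make a GRCh38 BED file of your promoters, adding 10 kb on each side and merging overlaps.

2. Shear about 2 µg of DNA to 8 to 10 kb and prepare a ligation library (SQK-LSK114). Avoid PCR, which erases methylation.

3. Load about 50 fmol on an R10.4.1 flow cell, starting with one sample.

4. In MinKNOW, select adaptive sampling in enrich mode, supply the BED and matching reference, and keep POD5 files. Run for 72 hours, reserving library to wash and reload daily.

5. Basecall and align with Dorado using `sup,5mCG_5hmCG`, then sort and index the BAM.

6. Run `modkit pileup` with your reference, `--cpg --combine-strands`, and the unpadded promoters as `--include-bed`. This gives percentage methylation per CpG. Aim for 20 valid calls each. Check this site by site in your first sample, because modkit discards low-confidence calls, which can cluster in CpG-rich promoters. If well-covered sites fall short, try a lower `--filter-threshold`, validated against known controls.

Include the SNRPN imprinting centre as a control, which should read about 50%.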